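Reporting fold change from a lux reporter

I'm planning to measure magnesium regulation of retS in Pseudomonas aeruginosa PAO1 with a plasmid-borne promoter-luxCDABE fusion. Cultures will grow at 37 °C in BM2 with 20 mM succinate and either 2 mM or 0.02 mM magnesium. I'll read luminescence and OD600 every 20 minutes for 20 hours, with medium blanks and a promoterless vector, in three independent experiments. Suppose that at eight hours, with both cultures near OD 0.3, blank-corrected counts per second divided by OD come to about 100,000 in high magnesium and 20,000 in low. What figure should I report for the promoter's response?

Your counts reflect the amount of Lux enzymes together with their supply of oxygen, reduced flavin and aldehyde, the last requiring ATP and NADPH. If retS transcription did not respond at all, you could still see a difference if low magnesium reduced light output per cell. The promoterless vector would not reveal that, since it makes almost no light.

To account for your result, though, that effect would have to be fivefold. Cells keep internal magnesium far above the external concentration, and your cultures have reached the same density at the same time on the same carbon source. That argues against a major energy deficit or a large difference in oxygen demand. Magnesium at 0.02 mM can become limiting as biomass accumulates, so I would trust this point more than late readings and check that the difference was already developing while both growth curves overlapped.

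Low magnesium can also promote aggregation, which distorts OD. However, clumping would have to cause a severalfold error in biomass, which should be obvious in the wells and as erratic traces. Any modest error is unlikely to overturn the result.

I would report about fivefold lower retS promoter-reporter activity in 0.02 mM than in 2 mM magnesium, a low-to-high ratio of 0.2 or an 80% reduction, at eight hours and OD600 near 0.3. Calculate it for each experiment after subtracting the promoterless signal, and show the time course. A constitutive lux fusion or retS RT-qPCR would be useful confirmation, but repression under magnesium limitation is the reasonable reading.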